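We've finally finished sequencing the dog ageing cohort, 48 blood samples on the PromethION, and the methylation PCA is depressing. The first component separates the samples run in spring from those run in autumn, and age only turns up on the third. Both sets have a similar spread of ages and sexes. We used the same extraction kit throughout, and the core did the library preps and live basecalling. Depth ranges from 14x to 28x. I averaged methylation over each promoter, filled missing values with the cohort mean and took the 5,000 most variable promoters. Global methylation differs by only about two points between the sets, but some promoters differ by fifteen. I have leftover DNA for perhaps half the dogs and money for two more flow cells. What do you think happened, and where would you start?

My bet is that the core updated MinKNOW between spring and autumn, changing the basecalling or methylation model. That can shift particular promoters substantially while barely moving the global average. Compare model names in the BAM headers or run reports, and ask the core today to preserve the POD5 files.

If the models differ, basecall two dogs from each season with identical Dorado settings. If the gap closes, redo all 48 and use one fixed modkit threshold, treating 5hmC consistently.

Next I'd suspect coverage and your matrix. Poorly covered promoters are noisy, so they get selected as variable, and mean filling can create structure when missingness follows season. Confidence filtering can also remove island CpGs despite good depth, so compare failed calls at the shifted promoters in case each season's averages rest on different sites. Plot PC1 against depth and missingness, then repeat the PCA without imputation, using autosomal CpGs with enough valid calls in every dog.

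If the split survives both checks, ask about library kits and blood storage, and compare blood counts if you have them, since cell composition can vary seasonally. Only then would I use the flow cells, rerunning three dogs per season, barcoded together across both cells. A gap that disappears implicates library preparation or sequencing, while one that persists was already in the DNA.

Even without POD5, the study is very likely recoverable because age is balanced across batches. Test age with batch and sex as covariates. Finding it on PC3 is perfectly respectable for blood.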